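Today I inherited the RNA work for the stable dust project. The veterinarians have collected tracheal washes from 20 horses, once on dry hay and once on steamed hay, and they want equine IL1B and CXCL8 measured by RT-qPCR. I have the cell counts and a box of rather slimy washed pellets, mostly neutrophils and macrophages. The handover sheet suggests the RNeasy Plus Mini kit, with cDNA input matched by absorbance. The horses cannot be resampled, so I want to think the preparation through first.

An absorbance reading from one of these pellets will sum every nucleic acid that reaches the eluate, whether it came from the horse or from bacteria in its mucus. The buffer opens horse cells, and the gDNA eliminator catches their DNA. Sturdy bacteria probably stay closed, so their DNA escapes removal. I would then add less RNA than I thought, by a different margin for each horse, and my equine primers would give no warning.

A shredder would only reduce the sliminess. DNase afterwards could take many rounds and damage RNA that I cannot replace. I therefore need to open the bacteria while the eliminator is still ahead of them.

I will take about a million cells per tube and add 350–600 µL of RLT Plus, remembering that beads hold some liquid back. I will vortex for 5 minutes with 0.5 and 1.0 mm ceramic beads mixed together, then spin at 12,000 × g for 1 minute. The supernatant will go onto the gDNA eliminator, and I will purify RNA from its flow-through without DNase. I must keep this kit, because the beads only release the DNA and the column has to remove it. If the material is degraded, the total RNA variant will retain pieces shorter than 200 nucleotides.

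This approach rests on limited experience with human sputum, so I cannot assume it transfers to horse washes. I will halve a few of the largest pellets and give only one half beads. After checking my polymerase without template, since some enzymes carry bacterial DNA, I will run universal bacterial PCR on the RNA with no reverse transcription. A band that disappears with beads would justify continuing.

Bacterial RNA will remain and confuse an integrity number. Instead, I will amplify about 75 and 400 bp of one equine housekeeping transcript and subtract the short Ct from the long Ct. Provided the efficiencies are similar, a bigger difference means more degraded RNA.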